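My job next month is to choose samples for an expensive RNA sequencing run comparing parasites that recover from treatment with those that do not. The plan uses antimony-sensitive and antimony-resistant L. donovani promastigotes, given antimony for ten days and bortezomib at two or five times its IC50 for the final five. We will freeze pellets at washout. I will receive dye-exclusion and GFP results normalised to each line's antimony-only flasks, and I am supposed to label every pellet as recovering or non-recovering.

I should grow on a washed portion of every culture and label its pellet by what that portion does. Labels taken from the stain could swap my two groups. With these drugs, the sensitive line can look almost as viable as its control while most cultures stay quiet for three weeks, and the resistant line can look wiped out and still return.

I think it likely that the denominators produce some of this, since the resistant control resumes dividing and the sensitive one stays arrested. For the sensitive line's poor regrowth I have two candidates and no favourite. Its cells could have lost the capacity to divide, or they could be running late, possibly from leftover bortezomib. That matters for what I call them, so the work needs these steps.

1. I will ask for several independent cultures per line and dose, plus antimony-only controls, and record absolute viable counts beside the ratios.
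2. I will split each culture before freezing, wash the live portion at 1800 × g for 10 minutes, and put it in drug-free medium at 26 °C.
3. I will look for motile promastigotes weekly and calculate regrown cultures over washed cultures for each group at day 21.
4. I will hold the negatives for six to eight weeks, because even antimony alone can leave a five-week lag.
5. I will also plate thoroughly washed treated and control cells in limiting dilution, score weekly for the same period, and compare regrowth per cell counted as viable. Catching up with the control would indicate delay, while a persistent deficit would support lasting failure.

The pellets can wait in the freezer. I will submit nothing until I can label each as regrown by day 21, regrown later, or showing no regrowth by day 56.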